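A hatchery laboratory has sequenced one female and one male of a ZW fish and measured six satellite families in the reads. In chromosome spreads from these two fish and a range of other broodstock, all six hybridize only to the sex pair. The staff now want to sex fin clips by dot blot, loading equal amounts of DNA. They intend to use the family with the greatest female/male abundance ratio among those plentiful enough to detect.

A hasty ranking would mistake autosomal variation for sex linkage, and overlook masked W blocks, if these families had substantial autosomal copies. Deriving the ratio shows whether that applies.

Reads sample DNA roughly in proportion to its amount. A female contributes her autosomal copies, A_female, plus those on one Z and one W. A male contributes A_male plus those on two Zs. After normalization to library size,

R ≈ (A_female + Z + W)/(A_male + 2Z).

Large A terms pull R toward 1, and unequal ones push it either way. That is one reason searches among unmapped satellites reserve probes for abundant families regardless of bias.

Here, however, all six families map only to the sex pair, including in the sequenced fish. The A terms are negligible, leaving

R ≈ (Z + W)/2Z = 1/2 + W/(2Z).

R now rises directly with W enrichment. Its blindness to position costs nothing, because a dot blot also measures only amount.

The staff should proceed as intended: rank by R, take the highest readily detectable family, and check the blot on fish of known sex.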